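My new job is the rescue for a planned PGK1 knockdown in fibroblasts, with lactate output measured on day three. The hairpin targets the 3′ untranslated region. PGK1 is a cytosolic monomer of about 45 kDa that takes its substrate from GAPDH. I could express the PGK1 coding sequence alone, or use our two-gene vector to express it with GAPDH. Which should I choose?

Putting back one protein that works closely with another makes me think of incomplete complexes. A subunit that can't manage alone may fail to rescue even though its partner was never silenced. ADAT3 does this in embryonic cortex, probably because it aggregates without enough ADAT2, and the failure can be misread as an off-target effect.

For that to happen, though, the protein must need a partner in order to fold or act. PGK1 is a complete enzyme as a single chain. Receiving a metabolite from GAPDH doesn't make it a subunit, so there is no assembly to unbalance.

I'll clone the PGK1 coding sequence alone, omitting the untranslated region so that it escapes the hairpin. Then I'll compare lactate in control, knockdown and rescued cells.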